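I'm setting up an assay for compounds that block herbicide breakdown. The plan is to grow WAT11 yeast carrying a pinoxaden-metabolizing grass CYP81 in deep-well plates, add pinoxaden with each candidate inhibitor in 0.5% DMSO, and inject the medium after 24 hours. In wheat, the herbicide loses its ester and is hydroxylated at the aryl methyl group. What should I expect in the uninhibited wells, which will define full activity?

You are carrying a product assignment from one organism into a long incubation in another. The first reaction may be the same, yet its product stays exposed to further ones. Given time, even a freely reversible pair of intermediates can be drawn off through a one-way exit.

For you, that pair is the benzylic alcohol and its aldehyde, and the exit is oxidation to the carboxylic acid, probably by the P450 itself or by yeast dehydrogenases. The cells' aldehyde reductases won't reliably hold it back. If alcohol defined full activity, your reference could be zero, leaving no inhibition to measure.

Not every herbicide goes so far, but pinoxaden with CYP81s does. Expect de-esterified parent at [M+H]+ 317.186, a small acid peak at 347.160, and quite possibly nothing at the alcohol's 333.181. Record the aldehyde at 331.165 too. Before screening, establish the acid's identity by fragmentation and make sure that it stands well clear of empty-vector wells. If a compound lowers the acid while alcohol appears, it may be blocking only the later oxidation.

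Should the uninhibited wells show no product at all, try microsomes before rejecting the construct, even if the cells handle chlorotoluron well. Likewise, don't reject it on a microsomal blank alone. Either format can fail to reveal an active enzyme.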